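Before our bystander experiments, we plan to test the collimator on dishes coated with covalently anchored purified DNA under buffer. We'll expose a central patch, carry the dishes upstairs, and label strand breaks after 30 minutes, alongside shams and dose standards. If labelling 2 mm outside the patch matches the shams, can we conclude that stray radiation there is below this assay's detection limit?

A journey between exposure and readout can make a distant negative misleading. In living monolayers, cells appear to renew the damage signal as they pass it along, and moving the dish can weaken the response, probably by diluting what they secrete.

That requires cells to do the secreting, and your dishes contain only DNA and buffer. The breaks arise from radiation and short-lived radicals during exposure, and anchoring preserves their position. There is no relay for the stairs to interrupt.

So yes, that conclusion would hold. Carry the dishes as planned, and quote the lowest standard distinguishable from sham as your upper bound on stray dose.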